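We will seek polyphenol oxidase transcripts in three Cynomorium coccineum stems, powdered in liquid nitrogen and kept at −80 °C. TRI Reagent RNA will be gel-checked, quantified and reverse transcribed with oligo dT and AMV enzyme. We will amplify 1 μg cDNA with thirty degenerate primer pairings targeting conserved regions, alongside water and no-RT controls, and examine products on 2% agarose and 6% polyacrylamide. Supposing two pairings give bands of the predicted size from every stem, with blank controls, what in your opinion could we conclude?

You could conclude that all three stems contain candidate polyphenol oxidase transcripts, which is good preliminary evidence that the gene is expressed there. Sequencing the bands would establish their identity.

The controls support that reading. Blank water reactions argue against reagent contamination, and blank no-RT reactions indicate that the products came from RNA. The latter matters because many plant polyphenol oxidase genes lack introns, so genomic DNA could give a band of the same size. Agreement across two pairings and three stems also makes a sporadic artefact unlikely.

Degraded RNA or failed reverse transcription would have been a concern if every lane had been empty. Those faults remove signal, however, and you have RT-dependent products from every stem, so the template was adequate. The twenty-eight unsuccessful pairings do not weaken the result, since degenerate primers often match a particular sequence poorly.

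Report the bands as putative polyphenol oxidase cDNA fragments, then clone and sequence them and check the translations for the conserved copper-binding motifs expected between your primers.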